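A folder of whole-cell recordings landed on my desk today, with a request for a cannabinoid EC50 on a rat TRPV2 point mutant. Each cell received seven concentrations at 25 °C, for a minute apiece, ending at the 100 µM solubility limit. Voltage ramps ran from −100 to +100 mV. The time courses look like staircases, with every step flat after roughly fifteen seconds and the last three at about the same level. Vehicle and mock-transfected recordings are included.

A Hill fit describes steady-state potency only when the currents entered into it have stopped changing. That deserves a thought with rat TRPV2, because weak cannabinoids can give very small room-temperature responses, and even sensitized channels may still be creeping upward after minutes. If I saw that here, I would ask for new recordings, with a single drug-free heat ramp to about 60 °C followed by the whole series at 42 °C.

These traces, however, are flat for about the last 45 seconds of every application. The top three concentrations also agree, so solubility has not cut the curve short. For this construct and compound, the ordinary analysis is appropriate, and nobody needs to repeat anything with heat.

I will work through the folder in this order.

1. I will check each cell for stable seal and access resistance, using the same acceptance criteria throughout.
2. I will extract the currents at −100 and +100 mV and keep them as separate data sets, since potency may depend on voltage.
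3. I will average the final ten seconds at each concentration and subtract the pre-drug baseline.
4. I will examine the vehicle files for drift and the mock-transfected files for currents unrelated to TRPV2.
5. I will fit I = Imax/[1 + (EC50/c)^h] cell by cell, taking c as concentration and h as the Hill coefficient.
6. I will inspect the residuals and confirm that measured points fall on both sides of each midpoint, then calculate the mean log EC50 and its confidence interval.

My report will give the value for this mutant at 25 °C and include a representative time course so that readers can see the plateaus. I will not extend the conclusion to wild type, whose response speed would need its own check.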